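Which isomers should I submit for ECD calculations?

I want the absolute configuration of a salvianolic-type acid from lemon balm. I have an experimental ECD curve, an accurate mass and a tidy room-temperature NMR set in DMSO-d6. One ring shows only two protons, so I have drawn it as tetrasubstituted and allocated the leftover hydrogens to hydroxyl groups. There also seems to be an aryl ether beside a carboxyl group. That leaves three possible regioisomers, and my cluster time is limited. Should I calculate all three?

Hold the calculations until you have checked that ring, because all three candidates could be wrong. An ECD calculation assumes your connectivity, and a wrong structure can still give a persuasive match.

For this family, the C–H count in DMSO-d6 is only a minimum. Individual aromatic and oxymethine signals can become too broad to see in an otherwise tidy spectrum. A 1,2,4-trisubstituted ring without its isolated proton then looks tetrasubstituted. Carbons can disappear as well, so agreement with room-temperature ¹³C and HSQC data does not settle it.

1. Derive the formula from your accurate mass. Work out missing H = formula H − observed C–H − exchangeable H, without counting hydroxyls that you drew merely to balance the total.
2. Integrate against a sharp one-proton signal and pair up the couplings. If either proton on that ring is a doublet of doublets near 8 and 2 Hz, look for its meta partner.
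3. Add a few microlitres of D2O to the same tube, reacquire and overlay the spectra. This is the key step. As OH and COOH signals vanish, search for new peaks in the aromatic and oxymethine regions. Add them to your count, even if they are broad.
4. If carbons or correlations are still absent, run HSQC and HMBC warm, starting around 328 K. Take the missing carbon shifts from the cross-peaks.
5. If broadening continues, try methanol-d4 or acetone-d6 and keep whichever conditions give the fullest spectrum.
6. Now assign the rings and join the units by HMBC. Use NOESY where correlations across the ether are lacking, since recovered protons may locate the linkage.

The evidence for this remedy covers only a few compounds, so treat the amount and temperature as starting points and expect no particular number of new peaks. Submit only structures that account for every atom and give every coupling a partner.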